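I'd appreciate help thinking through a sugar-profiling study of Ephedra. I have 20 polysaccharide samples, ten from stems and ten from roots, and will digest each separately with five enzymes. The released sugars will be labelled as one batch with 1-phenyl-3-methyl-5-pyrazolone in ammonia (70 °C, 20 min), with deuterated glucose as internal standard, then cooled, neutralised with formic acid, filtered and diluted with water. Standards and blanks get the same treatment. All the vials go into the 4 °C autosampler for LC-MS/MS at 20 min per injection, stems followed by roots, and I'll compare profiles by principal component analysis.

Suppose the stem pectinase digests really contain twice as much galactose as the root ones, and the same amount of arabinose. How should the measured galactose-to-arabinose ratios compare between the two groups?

What stands out is the length of the queue. One hundred digests at 20 minutes each take about 33 hours before standards and blanks, and the average root vial will wait roughly 17 hours longer than the average stem vial. Any decay of the labelled sugars would therefore line up with tissue type.

How much could that move your ratio? These derivatives are most vulnerable when warm and alkaline, whereas yours will be neutralised, diluted and held at 4 °C, where I would expect only modest losses over a day or two. Galactose and arabinose also carry the same label attached in the same way, so they should decay at similar rates, and any shared loss cancels within each vial. Even if one lost 10% more than the other during the extra wait, a true twofold difference would read as about 1.8- or 2.2-fold. To erase it, arabinose would have to halve relative to galactose in those 17 hours, which is implausible under these conditions. Interleaving stems and roots is good practice and costs nothing, but this result doesn't depend on it.

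The measured galactose-to-arabinose ratio should be about twice as high in the stem pectinase digests as in the root ones. If the root ratio is 0.8, for example, expect about 1.6 for stems, with galactose accounting for the difference and arabinose reading about the same in both groups.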